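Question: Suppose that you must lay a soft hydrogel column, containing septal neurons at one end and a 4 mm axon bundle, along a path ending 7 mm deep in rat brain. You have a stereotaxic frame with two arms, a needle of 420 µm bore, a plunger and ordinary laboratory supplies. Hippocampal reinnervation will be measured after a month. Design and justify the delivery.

Model answer: Delivery includes a journey as well as a release. During the journey, an uncapped tube can swallow some of the medium it penetrates, compressing anything soft within.

Here the medium is brain, which can enter even this bore and compact the neurons and axons against the plunger. Sparse reinnervation would then suggest weak growth when the cause was surgical damage.

The needle should therefore descend closed. I would heat-seal snug polymer tubing, trim the seal to 0.5 mm, and add three lengthwise slits for venting and tearing. After testing the design in gel, I would fit a sterile sheath over the loaded needle, leaving enough to grip above the skull. With the dura opened, I would descend 7 mm, fix the needle, and pull the sheath upward until it splits. Finally, I would hold the plunger with the second arm and withdraw needle and sheath, laying the graft along the track.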